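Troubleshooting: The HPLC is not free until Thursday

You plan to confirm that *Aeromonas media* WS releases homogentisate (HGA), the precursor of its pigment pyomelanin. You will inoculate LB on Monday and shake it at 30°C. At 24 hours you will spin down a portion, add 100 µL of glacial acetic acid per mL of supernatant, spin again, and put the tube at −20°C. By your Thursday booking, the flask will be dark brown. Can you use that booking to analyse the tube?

Yes, you can run the tube on Thursday. HGA gets missed when the sample is drawn from an old culture. In WS shaken in LB at 30°C, it is at its height after about one day and is no longer detectable after two, while the flask continues to darken through the third. Liquid taken from the flask on Thursday would therefore give a blank trace.

Your tube, however, leaves the culture at 24 hours, which is the right time for this strain and medium. It is then acidified and frozen, which is the normal way to hold these samples for analysis. What happens in the flask afterwards has no bearing on it.

Follow the ordinary procedure.

1. Leave the tube at −20°C until the instrument is ready, so that it spends little time thawed.
2. Prepare a mobile phase of 90% 10 mM acetic acid and 10% methanol. Pump it at 1 mL/min through a C18 column measuring 4.6 × 250 mm, with 5 µm particles, until the baseline at 290 nm is steady.
3. Thaw the sample and mix it. Combine one volume with two volumes of 10 mM acetic acid, then filter at 0.45 µm to protect the column.
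4. Inject an HGA standard to establish the retention time on your system.
5. Inject 20 µL of the sample and look for a peak at that time.
6. Run the routine recovery control, which is a portion spiked with HGA before preparation. The added HGA should enlarge the same peak.
7. If the instrument has a mass detector, use negative-ion mode and look for m/z 167 to confirm the identity.

Report the result as HGA in the 24-hour supernatant, since the sample's age is set by when it was collected. Keep the Thursday booking and inoculate on Monday as planned.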